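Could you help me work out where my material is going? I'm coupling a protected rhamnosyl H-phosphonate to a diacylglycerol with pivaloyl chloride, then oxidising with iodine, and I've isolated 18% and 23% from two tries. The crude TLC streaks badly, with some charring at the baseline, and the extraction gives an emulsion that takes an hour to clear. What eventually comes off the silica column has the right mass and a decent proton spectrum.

My best bet is that you're making the product and losing it during isolation, since it is both a surfactant and acid-labile. In order of likelihood:

1. It sticks to silica or cleaves there. Use a short column packed with 1% triethylamine, and elute promptly with 0 to 15% methanol in dichloromethane, keeping the amine throughout.
2. It stays in the emulsion. Quench with thiosulfate, partition in chloroform/methanol/aqueous triethylammonium bicarbonate (8:4:3), centrifuge and re-extract twice. The buffer also gives a single salt, which streaks less.
3. The H-phosphonate diester decomposes before oxidation, which could explain the baseline sugar. Coevaporate both partners with toluene, couple in pyridine for only 5 to 10 minutes with 2.5 equivalents of distilled pivaloyl chloride, then immediately add 2 equivalents of iodine in 95:5 pyridine/water.
4. Pyridine displaces the anomeric phosphorus group, which is plausible if your rhamnose carries silyl or benzyl ethers rather than esters. Check the baseline material and aqueous layer by positive-ion MS for the glycosyl pyridinium ion. If present, use hindered 2,6-lutidine in both stages. Allow about a day for coupling, following it by phosphorus NMR, then oxidise in 50:1 lutidine/water for an hour at 0 °C.

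To distinguish these, take quantitative phosphorus spectra after oxidation, extraction and chromatography against a known amount of triphenylphosphine oxide. Product should appear slightly upfield of zero, without a large P-H coupling. If it is already low before workup, fix the reaction. Otherwise, the step where it drops is your culprit. If you still have the old column, flush it with chloroform/methanol/water (65:25:4), as you may recover material.

Should silica remain the problem, switch to Sephadex LH-20 in 1:1 chloroform/methanol.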